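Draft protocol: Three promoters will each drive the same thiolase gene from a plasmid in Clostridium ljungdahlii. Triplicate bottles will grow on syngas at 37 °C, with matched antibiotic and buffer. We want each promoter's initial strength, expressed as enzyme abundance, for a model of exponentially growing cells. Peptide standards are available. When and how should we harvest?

Comments: One sample will represent each changing culture, which can mislead if the conclusion reaches beyond the stage sampled. In choosing a producer, for example, strains that match early can separate by stationary phase, and plasmid expression can fall despite selection, so a lone harvest belongs at the plateau. Your model, however, needs only initial strength in growing cells. The usual exponential harvest measures exactly that.

1. Follow optical density, and take 50 mL from each bottle at the same point in exponential growth.
2. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and store pellets at −80 °C.
3. Report thiolase as nanograms per microgram of soluble protein.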